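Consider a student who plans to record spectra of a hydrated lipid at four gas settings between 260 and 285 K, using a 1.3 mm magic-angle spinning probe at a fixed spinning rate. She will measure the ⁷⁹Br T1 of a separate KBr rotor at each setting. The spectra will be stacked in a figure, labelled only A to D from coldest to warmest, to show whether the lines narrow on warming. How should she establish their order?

Use the KBr T1 measurements as planned, and order the spectra from the longest T1 to the shortest. Bromine relaxation in KBr becomes faster on warming, and one thermometer is enough to rank runs.

More care is needed when a result depends on the number of kelvins. With external KBr in a 1.3 mm probe at 700 MHz and set points of 263–283 K, temperatures from T1 and from the ⁷⁹Br chemical shift can be about 10 K apart. The T1 span can also be about half again as large as the shift span. Results differ between labs, so anyone extracting a slope or an activation energy should measure both on their own probe, comparing absolute temperatures and spans separately.

This student's figure, however, carries only an order. Adding a constant to every temperature leaves that order intact, and so does stretching the intervals between them. Either thermometer would give her the same four labels, so the ordinary procedure serves.

1. Spin the KBr rotor at the rate chosen for the lipid, with the same gas flow.
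2. At each setting, wait until the temperature has stabilised.
3. Record a ⁷⁹Br recovery curve, including delays long enough to define the plateau.
4. Fit each curve for T1, and confirm that neighbouring values differ by more than their fitting uncertainties.
5. Record the lipid spectra at those settings, allowing the sample to equilibrate and keeping the pulse sequence and recycle delay fixed so that radiofrequency heating stays comparable.
6. Assign A to the setting with the longest T1, and continue to D at the shortest.

A second thermometer would add instrument time without changing the figure. She should stack the spectra in the T1 order and read the linewidth trend directly from them.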